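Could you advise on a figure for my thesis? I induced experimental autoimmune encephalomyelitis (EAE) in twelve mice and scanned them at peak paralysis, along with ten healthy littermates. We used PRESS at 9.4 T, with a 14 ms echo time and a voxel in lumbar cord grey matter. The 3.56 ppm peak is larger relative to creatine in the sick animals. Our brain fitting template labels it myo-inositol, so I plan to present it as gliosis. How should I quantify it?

Mouse lumbar grey matter is rich in glycine, whose singlet appears to dominate the 3.56 ppm peak. It lies about 15 Hz from the nearest myo-inositol multiplet, less than a typical cord linewidth, so a template lacking glycine can count it as myo-inositol.

Your most important step is to fit both metabolites, using a basis matched to your PRESS sequence. Extend the range to 4.2 ppm to capture myo-inositol's 4.06 ppm resonance. Then remove glycine and see whether the residuals at 3.45–3.65 ppm worsen.

From the full fit, accept estimates with Cramér-Rao bounds up to about 15%, and state how many mice pass in each group. If myo-inositol mostly fails, its change is undetermined. Check that creatine is stable against water before comparing ratios.

For now, caption the increase as probably glycine, with a possible myo-inositol contribution. The evidence for this assignment is limited, so check it with phantoms and a few scans near 30 ms, where coupling suppresses myo-inositol but glycine persists. Raised glycine suggests altered amino acid metabolism accompanying inflammation. To claim gliosis, stain for astrocytes and microglia.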